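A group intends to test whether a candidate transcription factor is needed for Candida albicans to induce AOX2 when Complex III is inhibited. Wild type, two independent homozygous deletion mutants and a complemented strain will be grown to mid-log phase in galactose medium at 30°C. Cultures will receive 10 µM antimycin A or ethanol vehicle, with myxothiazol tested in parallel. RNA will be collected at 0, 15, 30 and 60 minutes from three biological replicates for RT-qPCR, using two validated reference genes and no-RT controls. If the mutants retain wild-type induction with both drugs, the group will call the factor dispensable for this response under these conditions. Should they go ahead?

Complex III inhibitors are not all equivalent. Antimycin A blocks the quinone reduction site and myxothiazol the quinol oxidation site, with different consequences for superoxide production, so a factor could be needed for the response to one and not the other. Testing both, and requiring retained induction with both, covers that possibility. Carbon source also affects respiratory dependence and AOX2 expression, but every strain is in galactose at the same growth stage and temperature, and the conclusion is restricted to those conditions.

Individual C. albicans transformants can differ through aneuploidy or loss of heterozygosity, and a secondary change could conceal a requirement. Two independent homozygous deletions make that an unlikely explanation for a shared result, while the complemented strain would help attribute any defect to the deleted gene. Timing could matter as well, since a mutant might reach the normal level late. Samples at 15, 30 and 60 minutes should expose a substantial delay, and the zero point distinguishes true induction from an already elevated baseline.

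The related AOX1 transcript could contribute signal if the primers were not specific, but distinguishing the two is ordinary primer design, and the largely constitutive AOX1 would not readily imitate strong induction in a mutant that had lost it. The vehicle cultures account for ethanol and for drift during the hour. Two validated reference genes protect the normalisation, and the no-RT controls address genomic DNA. An ineffective drug would be obvious from a wild type that failed to respond.

A redundant factor could compensate for the deletion, but that would still leave the candidate dispensable, which is all the group proposes to say. Three biological replicates might miss a small quantitative contribution, yet they are reasonable for deciding whether a strong induction needs this factor. The claim also concerns the transcriptional response, so protein or respiration measurements would not alter it. They should go ahead as planned.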